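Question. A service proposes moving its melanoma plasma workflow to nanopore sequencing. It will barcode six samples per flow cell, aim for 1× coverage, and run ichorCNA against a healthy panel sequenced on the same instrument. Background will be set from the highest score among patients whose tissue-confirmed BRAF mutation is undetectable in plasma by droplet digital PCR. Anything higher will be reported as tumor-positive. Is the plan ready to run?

Model answer. The blanks are being certified by the absence of a single marker. Whenever material can be present without that marker registering, such blanks may contain the very thing being measured, and a threshold built on them rises accordingly.

Here, one BRAF-negative patient with abundant tumor DNA could lift the cutoff enough to hide many true positives. Simply adopting ichorCNA's nominal 3% limit would be unsafe too. With short reads, its output can bottom out near 5% even at 6×, yet in many datasets it descends to zero, sometimes with variants still detectable. Whether this nanopore workflow does either has to be tested.

The plan needs revising, because PCR negativity does not establish a low tumor fraction. Determine background from healthy donors who contributed nothing to the panel and from patients whose low burden has separate support, such as deep sequencing of several tumor variants. Both are needed, as healthy scores may understate the patient floor. Withhold numerical results on any plateau. Then assess the BRAF-negative patients as unknowns, treating scores well above the floor as credible and checking their profiles against tissue and other draws.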